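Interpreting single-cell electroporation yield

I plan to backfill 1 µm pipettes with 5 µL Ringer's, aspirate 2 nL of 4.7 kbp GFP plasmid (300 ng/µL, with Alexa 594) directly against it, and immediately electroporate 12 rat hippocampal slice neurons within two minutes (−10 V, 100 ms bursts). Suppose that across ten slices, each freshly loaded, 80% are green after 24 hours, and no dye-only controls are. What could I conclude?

Green fluorescence at 24 hours should require plasmid entry, nuclear delivery and survival long enough to make GFP. Injury autofluorescence or Alexa 594 bleed-through could imitate it, but either would also appear in your dye-only cells, assuming identical pulses and imaging. Without expression, your plasmid-treated cells would look like those negative controls.

You might also wonder whether 2 nL of plasmid disperses into the 5 µL behind it, starving later cells of DNA. Complete mixing would dilute it 2,500-fold, but in a narrow taper that sample forms a column roughly 0.5 to 1 mm long. With a diffusion coefficient of a few µm²/s, the plasmid moves only about 30 µm in two minutes. Appreciable dilution at the tip would take hours. Alexa diffuses much faster, so some fading would not imply DNA loss.

You can conclude that front-loading 2 nL gives GFP expression at 24 hours in about 80% of targeted neurons, roughly 96 of 120, and that the signal is plasmid-dependent. That yield combines delivery, survival and expression, and it applies to freshly loaded pipettes used within your two-minute window.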